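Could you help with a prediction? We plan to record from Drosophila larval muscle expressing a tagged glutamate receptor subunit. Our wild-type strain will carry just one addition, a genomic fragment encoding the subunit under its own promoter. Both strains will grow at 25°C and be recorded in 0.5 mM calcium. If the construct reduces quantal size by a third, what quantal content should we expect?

Reply: Expressing something in muscle and comparing with wild type can be risky, because a separate expression system may change the synapse and have its effects attributed to the cargo. A muscle Gal4 driver at 30°C can cut quantal size by 35–40% and lift quantal content by about half. Driver and driverless controls then disagree, and demanding a difference from both can hide real effects.

That requires a driver, and your subunit uses its own promoter. Your larvae also grow below the 29–30°C range where compensation for impaired receptors can falter.

Compare directly with the parent strain. Divide mean evoked amplitude by mean miniature amplitude at each junction. With quantal size at two-thirds of normal, full compensation predicts 1.5 times the quantal content and an unchanged evoked potential.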